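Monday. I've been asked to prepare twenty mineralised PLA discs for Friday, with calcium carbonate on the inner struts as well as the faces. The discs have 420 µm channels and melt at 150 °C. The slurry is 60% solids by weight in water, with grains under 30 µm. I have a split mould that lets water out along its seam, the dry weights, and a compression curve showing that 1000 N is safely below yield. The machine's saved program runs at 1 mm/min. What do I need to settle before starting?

If I simply ran the saved program, I'd see a wet seam and 1000 N and wrongly record the discs as filled. They would probably wash almost clean. Minutes of squeezing seem to let the slurry drain and seize up outside the channels, even channels this wide.

So I'll change to 150 mm/min, under displacement control, in one uninterrupted push to the target. A spare goes first to show the overshoot. Any excess gets corrected with a lower cutoff, since speed is the thing to protect.

Afterwards the discs stay buried in their powder for support during 45 minutes at 155 °C. Then I'll cool them, sonicate them in water for half an hour, dry them and reweigh. Gain over final weight ought to be somewhere near 6–8%, and I'll halve a disc to inspect its middle.

The drainage idea is only a likely explanation, and my seam may leak at its own rate. Before committing all twenty, I'll process spares identically at 100 and 200 mm/min to see whether uptake has stopped climbing.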